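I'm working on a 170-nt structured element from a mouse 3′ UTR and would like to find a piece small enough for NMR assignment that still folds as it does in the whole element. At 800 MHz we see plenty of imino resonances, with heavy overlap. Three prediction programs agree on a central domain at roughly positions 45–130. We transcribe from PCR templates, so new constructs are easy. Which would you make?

Make a series at 10-nt spacing, pursue it beyond any misfolded members, and settle the final ends one nucleotide at a time. Use 45–130 only as a rough destination, since programs can agree on a stem that does not exist.

1. Acquire your benchmark, a 1D imino spectrum of all 170 nt. I suggest 298 K in 20 mM MES, pH 6.0, plus 50 mM NaCl. The low pH makes noncanonical signals easier to see. Measure everything else the same way.

2. Transcribe 11–160, 21–150, 31–140 and 41–130, going further if needed. Remember that any added starting nucleotides are part of the molecule.

3. Mark both unfamiliar and absent lines. Distrust a construct with even one clear unfamiliar line. Signals from the flanks are expendable, whereas core signals are required. As a working rule, a line belongs to the core if some shorter construct shows it at the benchmark frequency.

4. Swap primer partners to obtain constructs such as 31–130, 41–140 and 41–120. Make the small ones even if 31–140 misfolds. Half of a cut helix may pair where it shouldn't, and removing it can bring the native lines back. Stopping early could burden your assignment with dozens of needless residues.

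5. Fill in wherever the pattern switches. Suppose 41–130 has unfamiliar lines and 41–120 has lost core lines. You would then make 41–121, 41–122 and so on through 41–129. Don't economize by making alternate lengths, because one residue can separate a clean fold from a mixture. Then try bringing in the 5′ end.

6. Adopt the shortest construct that keeps every core line and adds none. Check that its imino NOESY superimposes on the full-length one, and test function if you can. Then begin assignment, using only models compatible with the noncanonical pairs you observe.

The basis for expecting such sharp boundaries is slim, especially at 5′ ends or with magnesium, so let your own fine scan tell you. A spectral match does not guarantee the same tertiary fold, and if your element is really a single domain, it may not divide at all.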